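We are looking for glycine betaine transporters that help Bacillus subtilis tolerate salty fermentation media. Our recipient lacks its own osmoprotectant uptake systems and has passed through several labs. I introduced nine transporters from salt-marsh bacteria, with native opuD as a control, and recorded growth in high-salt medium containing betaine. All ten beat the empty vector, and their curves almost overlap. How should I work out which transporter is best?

Most people would first normalise to opuD and add replicates. That cannot separate the transporters if the recipient has picked up a defect that holds them all, opuD included, to one slow rate.

Start by obtaining the recipient's wild-type ancestor. Grow it alongside the opuD and empty-vector strains at the same salt and betaine concentrations, since salt slows even healthy cells. Take the exponential slopes of ln(OD) over time and divide the opuD value by the ancestor's.

Some shortfall is reasonable, because the vector has a cost and you have restored only one of several uptake systems. If the rescue reaches only a small fraction of the ancestral rate while nine different transporters tie with it, suspect the recipient. Remake just the required deletions in the healthy ancestor, remove the editing plasmids, and repeat the controls. Better rescue with the same construct would point to the old background. Then compare all nine again.

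If rescue is good and the curves still overlap, measure betaine uptake directly, as growth may be insensitive to the differences.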